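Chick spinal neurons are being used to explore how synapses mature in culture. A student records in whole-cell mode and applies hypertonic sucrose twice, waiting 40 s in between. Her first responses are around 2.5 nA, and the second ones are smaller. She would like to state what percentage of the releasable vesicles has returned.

Question 1: What besides missing vesicles could reduce the second response?

Sucrose can increase access resistance, leaving less driving force for large currents. A doubling is plausible, though thinly documented.

Question 2: How can she check?

She should hyperpolarize by 5 mV about 100 ms before each application and divide that voltage by the peak capacitive current, obtaining two resistances.

Question 3: What may she report?

She should give both resistances and use the uncorrected charge ratio only to compare groups with similar amplitudes and resistance changes. It does not establish the percentage returned.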